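A hasty reader would decide that gripping RNA caps slows influenza polymerase, since a mutant that cannot grip them moves faster. But it also loses a host partner, probably contributing to its speed, and a cleaner mutant moves normally. An unnoticed second defect lends false importance to the first.

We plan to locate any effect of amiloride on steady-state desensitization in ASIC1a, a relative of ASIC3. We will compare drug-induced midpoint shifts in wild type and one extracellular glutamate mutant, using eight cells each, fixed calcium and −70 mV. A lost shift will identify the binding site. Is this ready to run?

Match the parts:

- The cap-binding mutant corresponds to the glutamate mutant.
- Cap binding corresponds to amiloride binding.
- The host contact corresponds to normal desensitization.

The plan could thus label a gating residue as a binding site. In ASIC3, extracellular mutations that abolish the shift also disturb drug-free gating. The shift probably involves the pore, since it nearly vanishes at positive voltage as block weakens, although other gating effects remain.

For ASIC1a this is only a suspicion, so add two checks before running. Compare the constructs' drug-free curves. Then measure wild-type block, midpoint shift and desensitization rate separately at −70 and +50 mV, in matched solutions. An effect arising within the membrane field should weaken at +50 mV, while one arising outside should persist.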